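**Handout: Position and amount**

Finding extra protein in one piece of a dried plasma strip, a hasty analyst might conclude that the donor had more. But recovery is highest beside the separated red cells, for unknown reasons, so cutting closer inflates the result.

Likewise, temperatures along plankton survey routes can stay flat while the surrounding ocean warms. The ships probably shift towards colder water over the years, cancelling the trend. In both cases, a change in where one looks can be read as a change in the whole.

**Exercise**

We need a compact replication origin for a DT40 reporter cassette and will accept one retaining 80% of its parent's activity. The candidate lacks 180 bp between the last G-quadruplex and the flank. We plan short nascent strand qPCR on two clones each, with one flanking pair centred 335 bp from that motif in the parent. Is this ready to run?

**Solution**

Again the sampling point moves across a gradient, which can hide a real change. The nascent strand peak is the gradient, and the amplicon is the cut or the route. At 155 bp, the candidate could read about twice as high as at 335 bp, so an origin with half the activity might pass.

Revise the plan to measure both at 335 bp, using a new pair 180 bp further downstream for the candidate. Calibrate each pair on its line's genomic DNA and normalise to an endogenous origin. Check a second matched distance, and apply the 80% threshold only if the profiles have similar shapes.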